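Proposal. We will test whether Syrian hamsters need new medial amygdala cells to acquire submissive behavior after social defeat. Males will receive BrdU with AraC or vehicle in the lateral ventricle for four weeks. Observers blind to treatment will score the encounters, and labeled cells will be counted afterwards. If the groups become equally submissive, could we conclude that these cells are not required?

Review. Observer bias is the usual objection to behavioral scoring, and your blinding answers it.

My concern is that a negative result would rest on an intervention applied some way from its target. Molecules that are carried off or broken down as they diffuse may be effective only close to their entry point. Tissue beyond that zone behaves normally because it is effectively untreated.

If the hamster amygdala lies beyond it, both groups will keep their new cells, and you could reject a correct hypothesis. The histology wouldn't rescue you, since the label must cross the same ground and might be sparse in every animal.

In rats, ventricular BrdU and AraC mostly affect progenitors near the ventricles, and appear neither to mark nor to reduce new cells in the medial amygdala. They are probably cleared before getting there. The evidence is qualitative and supplies no cutoff distance, so I can only suspect the same in a smaller brain.

Please add a check in hamsters. Take BrdU out of the pumps and inject it intraperitoneally each day in both groups, at a dose you have found countable and well tolerated. Compare AraC with vehicle in the amygdala and in a periventricular nucleus. Adequate delivery should lower both counts. If only the periventricular count falls, consider local infusion and validate it afresh. Equal submissiveness becomes informative about these cells only after you demonstrate their depletion in the amygdala.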